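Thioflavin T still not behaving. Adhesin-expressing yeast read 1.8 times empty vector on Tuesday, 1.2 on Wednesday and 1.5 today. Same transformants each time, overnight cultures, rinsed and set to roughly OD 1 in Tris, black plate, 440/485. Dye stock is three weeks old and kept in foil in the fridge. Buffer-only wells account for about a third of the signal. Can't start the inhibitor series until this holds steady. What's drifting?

My best bet is the cells, in both number and growth state. "Roughly OD 1" leaves room for much of that spread, especially as adhesin-expressing cells clump and settle, making OD unreliable. Overnight cultures also vary in adhesin display and in dead cells, which stain brightly with thioflavin T.

First subtract the dye-in-buffer blank from your existing data, if you haven't, and see which strain moves. A wandering empty vector suggests density or dead cells, while changes only in the adhesin strain suggest expression, clumping or handling. Moving blanks implicate the dye or reader. Three-week-old stock kept cold and dark is the less likely culprit.

Next time, inoculate at a fixed OD and harvest after a fixed time, with identical induction if applicable. Spin, resuspend and mix identically, because vortexing clusters Als-type adhesins into brighter-staining patches, and even a gentle spin and rinse might do so. Match densities within 5% and dispense immediately. Keep dye concentration, incubation time and gain fixed, and divide blank-subtracted fluorescence by each well's OD600.

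A couple of plates should sort it out. Run three independent cultures per strain at OD 0.5, 1 and 2, with old and freshly filtered dye, and check viability with methylene blue. Give one aliquot of each an extra spin and a minute's vortexing to see whether handling moves the signal. Try 1, 5 and 20 µM dye too, since less may improve your background.

If the ratio stays below about 1.5, the window is narrow for inhibitors. Switch to flow cytometry, gating on live single cells.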